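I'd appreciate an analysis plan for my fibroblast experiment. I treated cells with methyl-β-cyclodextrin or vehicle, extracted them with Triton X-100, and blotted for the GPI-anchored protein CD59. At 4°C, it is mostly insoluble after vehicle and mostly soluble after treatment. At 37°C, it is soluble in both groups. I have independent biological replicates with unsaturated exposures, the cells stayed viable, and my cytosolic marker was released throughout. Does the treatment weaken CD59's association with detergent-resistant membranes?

Your existing blots can answer this. The thing I check first in such comparisons is whether both groups remain fully insoluble in the cold and fully soluble in the warm. When they do, a real weakening may go unseen unless you also extract at something like 20°C. Your treated cells already release most of their CD59 at 4°C, so the cold condition distinguishes the groups and another temperature is unnecessary.

Subtract local background from each band, correct for any difference in the share of each fraction loaded, and divide pellet by soluble signal. Plot one cold ratio per biological replicate, with at least three per group, and compare vehicle with treatment using Welch's t-test. Present the warm extraction and the cytosolic marker as controls for persistent insolubility and incomplete lysis.

If the numbers bear out the visible shift, conclude that treatment reduces CD59's detergent resistance. Check by imaging that CD59 is still on the membrane, and be cautious about extending the conclusion to rafts in intact cells.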